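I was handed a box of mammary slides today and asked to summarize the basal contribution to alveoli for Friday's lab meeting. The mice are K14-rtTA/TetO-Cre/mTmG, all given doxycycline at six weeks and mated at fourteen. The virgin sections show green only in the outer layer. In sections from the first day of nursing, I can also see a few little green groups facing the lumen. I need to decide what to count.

My first instinct is to count every group as basal offspring. But this driver can leak in luminal cells during pregnancy without doxycycline, which clean virgin slides cannot reveal. I need never-induced mothers of identical genotype, parity and nursing day. I will count clones per epithelial area in each mouse and subtract their mean from the induced mean. Only an excess could even suggest basal ancestry. The leak is poorly quantified, so our own background matters. On Friday, I will call these groups probable leak, pending that control.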